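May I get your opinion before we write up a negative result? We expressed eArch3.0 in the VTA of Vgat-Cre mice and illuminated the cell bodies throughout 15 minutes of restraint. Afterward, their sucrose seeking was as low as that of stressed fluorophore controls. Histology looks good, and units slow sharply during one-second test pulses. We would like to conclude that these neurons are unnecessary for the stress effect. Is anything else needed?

You first need to show that inhibition lasted. In these cells, eArch3.0 can lose effectiveness within a minute of steady light, and neither histology nor short pulses would expose that. For this duration I would choose eNpHR3.0, which can work for 30 minutes. The comparison has only modest support and other groups' findings are mixed, so check your own animals.

Record responsive units through 15 illuminated minutes of restraint. Plot 100 × firing under light / firing during unlit restraint, using seconds-wide bins for the first minute and minute-wide bins afterward. Compare each with 100% by Bonferroni-corrected one-sample tests, and compare early with late depth. If the curve returns toward 100%, your negative result is inconclusive.

In that case, repeat with bilateral Cre-dependent AAV5-eNpHR3.0, about 0.5 µL per site, allowing at least four weeks. Apply continuous 532 or 561 nm light at about 10 mW, including in controls. Confirm persistence the same way, and watch for rebound after offset, since that is when you measure sucrose seeking.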